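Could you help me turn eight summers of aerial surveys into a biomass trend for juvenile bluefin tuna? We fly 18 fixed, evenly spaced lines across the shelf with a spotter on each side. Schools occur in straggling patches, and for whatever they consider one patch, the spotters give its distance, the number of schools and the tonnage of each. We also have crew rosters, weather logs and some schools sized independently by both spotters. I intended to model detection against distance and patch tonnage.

First find out whether any fish are being lost with distance. Your spotters may each log part of a patch lying across the line, yet log a remote patch as one. That produces fewer, bigger sightings far out, exactly as missing small patches would. Your model would then add tuna already counted, despite the tonnage covariate. The inflation is the biomass-weighted mean of 1/p, where p is fitted detection probability.

1. Cut distance into equal bands, perhaps one nautical mile wide, using school positions where available. Plot sightings, mean schools per sighting, **total schools and total tonnage**, pooled and for each summer.

2. Decide from the two totals, which regrouping preserves. If they hold steady while sightings dwindle and patches grow, use a strip transect over that range. If they drop too, take a narrower strip or fit a detection function, ideally to single schools with their tonnage as a covariate. Bootstrap transects to check that noise or a few giant patches are not masking a drop.

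3. For the strip, compute D = ΣB/(2wL), with ΣB the tonnage inside, w the half-width and L the distance searched. Bootstrap transects for intervals and confirm that narrower strips agree. Counting the whole of patches that cross the edge is tolerable in a consistent index, but overstates absolute density.

4. Calibrate spotters from the independently sized schools and their sighting counts on shared flights.

5. Fit log-link models for tonnage per sighting (gamma) and sighting counts (Tweedie, offset by log effort and log spotter efficiency). Select among temperature, wind, haze, swell and cloud by AIC, and inspect simulated residuals. Use random space-time interactions for sparse strata.

6. Multiply the two predictions at common conditions, sum with area weights, and carry through both models' uncertainty.

Present the trend as a relative index. Level totals suggest even detection if your lines were placed independently of the fish, but they cannot tell you how many tuna were too deep or overlooked at every distance.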